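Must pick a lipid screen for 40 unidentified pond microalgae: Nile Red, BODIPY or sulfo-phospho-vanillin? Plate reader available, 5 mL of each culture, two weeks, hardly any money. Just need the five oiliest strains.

I'd use sulfo-phospho-vanillin (SPV). It is cheap, and hot acid largely overcomes the cell wall differences that would make Nile Red or BODIPY rank unknown species partly by dye uptake. You will need a fume hood, acid protection and a heating block.

1. Decide what oiliest means. I'd use lipid per dry weight, since lipid per mL favours dense cultures and optical density compares poorly across species.
2. Save 0.5 mL of each as a stock. Grow the rest in about 30 mL of the same low-nitrogen medium under the same light for seven to nine days, to gain biomass and encourage oil storage.
3. Wash, dry and weigh 20 to 25 mL of each. You want at least 5 mg on a 0.1 mg balance.
4. Pellet and rinse duplicate 0.5 to 1 mL samples, then transfer each in 100 µL of water to a glass tube.
5. Add 1 mL of concentrated sulfuric acid, heat at 100°C for ten minutes and cool on ice.
6. Add 2.5 mL of fresh reagent (1.2 mg/mL vanillin in 68% phosphoric acid), incubate for 15 minutes at 37°C, and read 200 µL at 530 nm.
7. Include canola oil standards of about 0 to 200 µg in each run, and subtract a matching sample blank without vanillin, since algae brown in acid.
8. Repeat the best ten and choose your five.

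Try three cultures and the standards in the first week to get the sample amounts in range. SPV also detects membrane lipids and under-reads saturated fats, so treat close scores as ties and look for oil droplets under the microscope.

If you can't handle hot acid safely, use Nile Red at about 1 µg/mL in 20 to 25% DMSO, with 530 nm excitation and 575 nm emission, subtracting unstained controls. It may miss thick-walled strains. BODIPY is better for imaging your finalists, as its background is troublesome in plates.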